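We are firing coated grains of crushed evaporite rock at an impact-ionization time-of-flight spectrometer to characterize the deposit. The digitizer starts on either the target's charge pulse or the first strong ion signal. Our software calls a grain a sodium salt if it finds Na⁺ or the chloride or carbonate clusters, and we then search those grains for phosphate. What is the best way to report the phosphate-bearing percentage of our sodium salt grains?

Use only charge-triggered shots for both numerator and denominator, provided a table of subtype against trigger shows phosphate concentrated there. A shot triggered by Na⁺ does not record that peak. Your software can still accept chlorides and carbonates by their clusters, but phosphates lose their way into the class, which lowers the pooled percentage.

Report 100k/N with an exact binomial interval, for k phosphate grains among N charge-triggered sodium salt grains. This assumes all subtypes trigger on charge equally readily. The loss is untested for your rock, so cut complete spectra just above 23 u and rerun the software.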